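When you induce a nuclease in arrested meiotic cells to learn how it resolves double Holliday junctions, continuing DNA breakage can skew the ratio of crossovers (COs) to noncrossovers (NCOs). In budding yeast arrested by ndt80Δ, double-strand breaks keep forming and NCOs keep accumulating at the HIS4::LEU2 hotspot. Constitutively active Yen1 (Yen1ON) gives CO-skewed products while breaks continue, but roughly equal COs and NCOs once they stop. The usual approach of assigning induced products to the accumulated junctions can mistake a break-dependent skew for a property of their resolution.

The NCO background and the skew arise because breaks continue, but how breaks produce the skew is unsettled. One possible explanation is that Yen1ON cuts junctions without bias and also cuts young intermediates that would have become NCOs. Alternatively, its cleavage could be partly CO-biased, with Top3 evening the ratio after shutdown by dissolving some junctions into NCOs, although the junctions stay stable without induction. Read the ratio as the output of all active pathways.

Let junctions form, stop new breaks, and then induce:

1. Follow an uninduced arrested culture across your planned induction window. If COs and NCOs are flat and breaks are near background, this problem is unlikely.
2. Otherwise, use a REC104-FRB anchor-away strain, in which rapamycin shuts off break formation. Split the culture seven hours into sporulation, once most cells have fully synapsed chromosomes, adding 1 µg/mL rapamycin or DMSO. With rapamycin, expect breaks to approach background in about an hour and background product formation to largely stop.
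3. At eight hours, split both cultures again, adding vehicle or 4 µM β-estradiol to turn on an estradiol-inducible nuclease. Confirm that products plateau with rapamycin alone.
4. In the induced rapamycin culture, divide the CO increase by the NCO increase between eight and twelve hours. In the DMSO pair, judge bias by what induction adds over the uninduced control, since background NCOs could hide a skew in the raw ratio. Bias that disappears after shutdown depended on continuing breaks. Bias that remains mainly reflects processing of the accumulated junctions.

Don't assume that Yen1ON's break-dependent skew carries over to other nucleases, native hotspots, unarrested meiosis or other organisms.

The usual reading remains right for Cdc5-triggered resolution with MutLγ present, whose CO bias survives shutdown. An ordinary arrest with an uninduced control is also enough to measure the net effect of induction on total products. But if you want to assign those products to accumulated junctions, and the background is still rising, shut off new breaks before inducing.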